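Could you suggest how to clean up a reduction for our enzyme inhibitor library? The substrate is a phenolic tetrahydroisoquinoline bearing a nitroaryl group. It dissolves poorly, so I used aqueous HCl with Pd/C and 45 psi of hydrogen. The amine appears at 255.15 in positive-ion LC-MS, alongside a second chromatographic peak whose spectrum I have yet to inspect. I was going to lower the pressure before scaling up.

Read that spectrum first, because lowering the pressure assumes the impurity comes from excess reduction. With HCl present, chlorination is another possibility. It can occur during Pd/C hydrogenation of a nitro-substituted phenolic morphinan, probably on the phenol ring. Support is limited to one substrate, so it may not extend to your electron-rich phenol, but checking takes minutes.

1. Look under the second peak for 289.11, which is your amine plus 33.96. A coeluting signal at 291.11 with about a third of its intensity points to one chlorine. Use your positive-ion file, because chloride adducts confuse this test in negative mode.

2. Compare the alternatives, which are about 257.16 for over-reduction and 271.14 for the hydroxylamine. The latter would mean that the reaction needs to go further.

3. If the chlorine pattern is there, run a small batch using the free base and acetic acid, leaving out HCl altogether. Confirm that the pair is gone before scaling up.

4. Purify any affected material before making the library, since a chlorinated amine could carry through every coupling.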